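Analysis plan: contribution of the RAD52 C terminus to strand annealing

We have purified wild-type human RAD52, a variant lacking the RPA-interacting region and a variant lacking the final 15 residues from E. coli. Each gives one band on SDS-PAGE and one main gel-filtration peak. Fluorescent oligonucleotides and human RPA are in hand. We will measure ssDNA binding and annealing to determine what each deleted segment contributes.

The usual approach compares variants at equal protein concentration, which can confuse lost function with altered assembly. RAD52 can form open and closed rings that match by SDS-PAGE, intact mass and circular dichroism. Closed rings can bind ssDNA approximately tenfold more weakly and lack RPA stimulation, and both deletions may enrich them. Our primary comparison will therefore use matching forms, ideally open rings.

1. Because evidence differs among laboratories, we will profile every preparation. We will use Resource S with 0.2–0.6 M NaCl in 25 mM HEPES pH 7.0 plus reductant, expecting open rings first.
2. We will identify peaks from electron microscopy class averages, since deletions change charge and mass photometry cannot distinguish the forms.
3. Only where both occur, we will fit two Gaussians to the absorbance trace. From heights A and widths σ, we will report the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂), as a separate phenotype.
4. To separate them, we will hold the salt at the first peak (about 0.28 M for untagged wild type) for five column volumes, then resume. Pools will be gel-filtered individually and rerun after storage.
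5. We will compare binding at equal ring concentrations, counting ten subunits per open ring and eleven per closed ring. These values are nominal because rings can dissociate when dilute.
6. We will measure annealing in magnesium-containing buffer with and without RPA, using 70-nucleotide strands because 40-mers show no stimulation. Strands and RPA will start near 0.3 nM. Rings will be titrated from below one per strand, since excess inhibits.

A defect that disappears on separation will point to control of ring opening. One that persists in open rings will prompt a direct binding test for an additional role. Both may apply. Closed rings may be an overexpression artifact, so we will infer no cellular function from f.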